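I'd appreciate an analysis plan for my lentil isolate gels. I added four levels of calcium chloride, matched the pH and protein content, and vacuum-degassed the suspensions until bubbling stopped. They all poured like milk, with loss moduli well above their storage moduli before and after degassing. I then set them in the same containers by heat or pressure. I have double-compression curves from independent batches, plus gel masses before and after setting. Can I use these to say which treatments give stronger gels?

Yes, compare hardness directly across calcium levels and setting methods. That reading becomes doubtful when calcium turns a suspension into a weak gel before the air is removed. Bubbles then stay behind, growing into voids with heat and shrinking under pressure. Your suspensions stayed liquid throughout degassing with the calcium already present, so air could escape at every dose. The usual analysis is appropriate.

1. Confirm that core dimensions, test temperature, compression speed and compression distance were the same throughout.
2. Take hardness as the peak force of the first compression. Calculate cohesiveness by dividing the force area of the second compression by that of the first.
3. Average the cores within each batch and treatment. Your independent batches are the replicates, and counting every core separately would overstate your precision.
4. Fit a model containing calcium level, setting method and their interaction, with batch as a block if each batch supplied all treatments. Inspect the residuals for unequal spread.
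5. Compare each dose with the lowest calcium level within its setting method. Report differences with confidence intervals, allowing for multiple comparisons. The interaction tells you whether the calcium response depends on the process.
6. Calculate the fraction of mass, s, expelled during setting. An initial protein concentration c can rise to at most c/(1 − s). Report any appreciable loss alongside hardness, because a more concentrated gel may be firmer for that reason.

You can then describe the harder gels as stronger under your test conditions. Since you matched pH, the acidification caused by calcium chloride does not explain the differences. An increase in heat-set hardness would be unsurprising, as calcium can strengthen isolate gels. If you propose calcium bridges as the mechanism, label that as an interpretation, because compression does not identify bonds.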